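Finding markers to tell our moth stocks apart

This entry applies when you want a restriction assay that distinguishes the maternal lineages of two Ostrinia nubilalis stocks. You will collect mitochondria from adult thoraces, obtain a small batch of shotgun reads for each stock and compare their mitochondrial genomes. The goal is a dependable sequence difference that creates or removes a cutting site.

Markers picked from a hurried preparation can be mere sequencing errors in thin coverage. In this moth, extracting the 6,000 × g pellet spends your reads on nuclear DNA.

1. Homogenize three thoraces per stock in 1 mL of cold isolation buffer (0.32 M sucrose, 1 mM EDTA and 10 mM Tris-HCl, pH 7.8) to release the organelles.
2. Sediment debris at 1,000 × g. This and both later spins run for 10 minutes at 4 °C.
3. Respin the liquid at 6,000 × g and draw it off into a new tube, since it still holds the fraction you need.
4. Pellet it at 13,000 × g and sequence that pellet's DNA. Its mitochondrial-to-nuclear ratio is hundreds of times that of the preceding pellet, and about a quarter of reads will be useful.
5. Build and align the two consensus genomes. Retain only deeply covered differences seen on both strands, to exclude read errors.
6. Choose a difference that alters a restriction site, and design mtDNA-specific primers on either side of it.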